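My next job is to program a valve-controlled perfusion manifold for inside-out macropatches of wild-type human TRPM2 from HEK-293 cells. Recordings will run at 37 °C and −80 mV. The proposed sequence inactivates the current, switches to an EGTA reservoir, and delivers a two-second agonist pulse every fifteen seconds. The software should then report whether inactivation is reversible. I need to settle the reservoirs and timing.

Automated switching won't change the chemistry. Human channels stay inactivated in EGTA, so this program would print "irreversible" without having tried ligand-free, Mg²⁺-free 10 mM CDTA. That wash can recover a portion of the current, probably by freeing trapped Ca²⁺. With only a qualitative indication to go on, I can't program an expected percentage.

I need three wash reservoirs, all without ligands or Mg²⁺. They will hold 1 mM EGTA, 10 mM CDTA loaded to about 1 nM free Ca²⁺, and plain 10 mM CDTA. Each inactivated patch will get one of them for the same duration. Every line will carry 10 µM dioctanoyl-PIP₂ and 200 µM AMP.

The pulse train has to go, because each pulse can inactivate a sizable part of what has recovered. I'll use one final pulse and flag its decay separately, since recovered channels seem unusually fast to inactivate.

Should EGTA work, I'll remove CDTA. Should loaded CDTA work when EGTA doesn't, I'll investigate other chelator effects. Should only plain CDTA work, I'll make it the default wash.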